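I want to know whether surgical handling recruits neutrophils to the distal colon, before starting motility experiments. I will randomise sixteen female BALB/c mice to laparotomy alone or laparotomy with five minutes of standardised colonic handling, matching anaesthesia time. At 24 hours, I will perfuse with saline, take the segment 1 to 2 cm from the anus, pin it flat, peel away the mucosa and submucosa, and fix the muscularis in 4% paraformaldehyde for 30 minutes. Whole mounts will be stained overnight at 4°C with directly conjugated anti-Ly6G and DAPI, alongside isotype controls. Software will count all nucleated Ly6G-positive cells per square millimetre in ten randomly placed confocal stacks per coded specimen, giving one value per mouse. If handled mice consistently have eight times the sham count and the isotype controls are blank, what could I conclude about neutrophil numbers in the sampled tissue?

An eightfold difference is large, so anything that misled me would have to act strongly and unequally on the two groups. Anaesthesia and opening the abdomen can both affect inflammation, but my randomised shams share them. Coded specimens, random fields and automated counting leave little room for my expectations, and one value per mouse keeps the replication honest.

Could I be counting cells that were merely passing through in the blood? Handled bowel may be congested, but perfusion should clear most freely circulating cells. Some neutrophils stuck to venule walls will remain, and adhesion is itself part of recruitment, so I need only avoid claiming that every cell has left the vessels. Their identity is also reasonably secure. Ly6G distinguishes mouse neutrophils from resident macrophages and incoming monocytes, requiring a nucleus excludes most debris, and blank isotypes argue against autofluorescence or Fc receptor binding.

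Pinning and peeling both come before fixation, so they could alter the density. Uneven stretch changes cells per square millimetre, but an eightfold error would require nearly threefold differences in both length and width, consistently sorted by group. Peeling might dislodge cells or leave scraps of submucosa, but both groups get the same dissection, and occasional scraps would hardly produce a consistent excess across random fields. Overnight staining is reasonable for so thin a sheet, and if swelling hindered antibody entry, it would lower the handled counts.

The peel does define what I have sampled. Neutrophils in the mucosa and submucosa are discarded, so my count describes the muscularis alone. That suits motility experiments, since this layer contains the muscle and myenteric plexus, although a count cannot tell me whether the cells impair contraction.

I would run the experiment as designed. Given that result, I would conclude with good confidence that handling raises neutrophil numbers per unit area about eightfold over laparotomy alone, in the muscularis of this distal segment at 24 hours.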